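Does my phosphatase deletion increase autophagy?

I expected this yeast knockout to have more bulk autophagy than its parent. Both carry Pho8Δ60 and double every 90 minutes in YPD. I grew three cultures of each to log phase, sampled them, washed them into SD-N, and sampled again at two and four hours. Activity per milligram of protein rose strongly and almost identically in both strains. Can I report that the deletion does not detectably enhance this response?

Your cells were in SD-N while the signal built up, and yeast without nitrogen barely divide. The activated enzyme therefore accumulates, and your ordinary comparison is appropriate.

Similar readings can mislead when the question concerns autophagy in fed, rapidly dividing cells. There, growth dilutes activated Pho8Δ60 enough to hide a real increase, and a hydroxyurea arrest helps reveal it. Starvation has already curtailed division in your experiment, so the drug would only add another stress.

For each culture, subtract its starting specific activity from its two-hour and four-hour values. Compare those increases between strains, treating independent cultures as the replicates, and report the differences with confidence intervals. Make sure the phosphatase reaction was linear with time and lysate amount, since a saturated assay can make strong responses look alike.

If that holds, go ahead and write that the deletion did not detectably enhance bulk autophagy during four hours of nitrogen starvation. The intervals will show how large an effect you can exclude. Keep the condition in that sentence, because the conclusion applies to the starvation response.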